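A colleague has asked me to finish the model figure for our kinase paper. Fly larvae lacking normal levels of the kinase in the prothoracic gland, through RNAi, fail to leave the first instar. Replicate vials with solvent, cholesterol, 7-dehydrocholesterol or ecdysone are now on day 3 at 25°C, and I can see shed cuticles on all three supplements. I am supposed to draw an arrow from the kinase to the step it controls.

I am tempted to point the arrow at cholesterol uptake, but those cuticles cannot justify it. More raw material can buy one instar even when the entire enzyme chain is running low.

So the vials stay until day 5, when I will count each instar and note sizes. After confirming that ecdysone brings plenty to L3, I will subtract the solvent L3 fraction from every group and divide each sterol's remainder by ecdysone's. A result near one, allowing for vial variation, is full rescue.

Uptake or trafficking gets the arrow only if cholesterol matches ecdysone and the animals go on developing normally. If 7-dehydrocholesterol matches but cholesterol falls well short, the arrow goes between them. If both leave undersized L2s, I cannot draw it yet. I would need 5β-ketodiol and 5β-ketotriol to see whether rescue switches on at one late step or builds throughout the series.

Even a gradual build earns only a dashed arrow to the whole pathway until ring gland transcripts agree, because these compounds may differ in stability.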